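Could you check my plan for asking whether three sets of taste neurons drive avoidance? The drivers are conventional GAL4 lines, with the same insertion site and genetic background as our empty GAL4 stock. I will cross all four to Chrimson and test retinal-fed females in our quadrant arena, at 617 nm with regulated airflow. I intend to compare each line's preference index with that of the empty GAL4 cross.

Your comparison is the right one. The reference needs changing when the drivers are split-GAL4 lines, because empty split-GAL4 flies carrying Chrimson are drawn to red light in this assay, and using empty GAL4 can then conceal aversion. Your drivers are conventional and share their insertion site and background with empty GAL4. That makes it your matched control, and it shows no attraction to the light.

1. Raise the four crosses together, using one Chrimson stock and identical retinal feeding.
2. Alternate genotypes through each session, loading 20 females aged 3–7 days per run.
3. Allow 30 seconds each for settling, light in two opposite quadrants, rest and light in the other pair.
4. Score (lit count − dark count) / total over the final five seconds of both lit periods, and average to one value per group.
5. Compare each line with the control, treating groups as replicates and correcting for three tests.

Give any hit the usual retinal, expression and second-driver checks. Go ahead with empty GAL4 as planned.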